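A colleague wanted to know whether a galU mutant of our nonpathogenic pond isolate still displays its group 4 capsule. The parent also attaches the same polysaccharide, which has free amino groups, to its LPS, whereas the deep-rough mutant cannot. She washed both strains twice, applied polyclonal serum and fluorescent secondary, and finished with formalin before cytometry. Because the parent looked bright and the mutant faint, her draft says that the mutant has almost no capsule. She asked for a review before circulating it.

The draft's conclusion does not yet follow. The parent has polymer anchored to LPS, so it would stain well even if its capsule were lost. The mutant depends on loosely attached material that probably sheds during washing, and formalin at the end cannot recover it.

The essential change is to move fixation ahead of all washes. She should spin fresh cultures down once, gently, and take them up at 2 × 10^7 cells/mL in 0.5% formalin in PBS, without Tris, glycine or BSA. After overnight agitation at room temperature, she can wash and stain as before. Although aldehydes react with amino groups, polyclonal recognition can persist, and that reaction probably ties the chains to each other and to surface proteins.

Support for this comes from a single polymer, so she should process several independent cultures both ways, including a polymer-negative strain and preimmune serum in each treatment. A stronger, more consistent signal with clean controls would justify keeping fixation. A weaker one would call for a shorter fix. Meanwhile, the claim should come out of the draft.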